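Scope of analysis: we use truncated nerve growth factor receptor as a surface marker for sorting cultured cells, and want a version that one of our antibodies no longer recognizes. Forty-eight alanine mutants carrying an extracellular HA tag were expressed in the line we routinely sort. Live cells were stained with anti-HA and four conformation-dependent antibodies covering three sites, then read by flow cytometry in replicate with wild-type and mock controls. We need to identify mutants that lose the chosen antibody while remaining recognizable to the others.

We will choose mutants directly from these data. A second format is needed when binding in lectin-captured detergent lysates is taken as evidence about protein in membranes, because defects can go unseen in lysates. Our measurements already come from membrane-associated receptor, on the cells and under the conditions in which it will be used.

We will first verify that antibody concentrations give responses in the linear range and that wild type exceeds five times background. Each signal will be scaled as 100 × (mutant − mock)/(wild type − mock). Mutants with surface HA below about 40% will be removed, as will those below 50% for all four conformational antibodies, which may be misfolded.

A remaining mutant qualifies if the chosen antibody reads below 25% and noncompeting antibodies read above 75% across replicates. We will inspect qualifying positions on the structure and favor exposed side chains, since buried ones may act indirectly. The best-expressed qualifying mutant will go forward as the sorting marker.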